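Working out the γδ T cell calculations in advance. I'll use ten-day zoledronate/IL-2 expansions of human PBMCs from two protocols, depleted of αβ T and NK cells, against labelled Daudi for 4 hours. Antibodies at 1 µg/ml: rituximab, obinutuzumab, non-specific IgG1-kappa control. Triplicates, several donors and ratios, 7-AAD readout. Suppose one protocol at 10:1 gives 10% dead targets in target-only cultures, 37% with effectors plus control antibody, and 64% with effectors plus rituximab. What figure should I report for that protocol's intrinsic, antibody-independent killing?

Let's start with what was available to kill. Of 100 targets, 10 die anyway, leaving 90. With effectors and control antibody, 37 die, so the effectors account for 27 of those 90.

Before calling that intrinsic, we should ask whether the control IgG1 contributes, since expanded γδ cells can carry CD16. At 1 µg/ml, IgG is about 7 nM, while CD16 binds monomeric IgG1 with a dissociation constant of roughly 0.1 to 1 µM. We would occupy only a few percent of receptors at most, without cross-linking them. Triggering needs clustered Fc on the target, which rituximab supplies by coating CD20 and an irrelevant antibody does not. Any FcγRIIb on Daudi also binds monomeric IgG weakly and holds it by the Fc, so it makes a poor bridge. Barring substantial aggregation, we expect a negligible share of those 27 points to come from the control antibody. Daudi cells are also well-known direct targets of Vγ9Vδ2 cells, so this much killing needs no extra explanation.

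Could we be running out of targets? With 63% still alive in the control wells, and rituximab pushing death up to 64%, we are well below the ceiling.

We should therefore report 100 × (37 − 10)/(100 − 10) = 30% specific antibody-independent killing at 10:1 over 4 hours. The same correction gives 60% with rituximab, an antibody-associated increase of 30 percentage points. We calculate this for each donor against its matched target-only background before comparing protocols.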